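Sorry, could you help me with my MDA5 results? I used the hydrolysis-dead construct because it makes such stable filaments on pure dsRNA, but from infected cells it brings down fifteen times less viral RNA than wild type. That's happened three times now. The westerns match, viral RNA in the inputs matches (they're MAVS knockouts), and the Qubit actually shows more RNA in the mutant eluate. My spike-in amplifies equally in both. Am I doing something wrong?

Probably not. Your mutant is most likely stuck on host RNA. MDA5 uses ATP hydrolysis to let go of unsuitable duplexes, so a hydrolysis-dead version can load onto endogenous RNA, such as exposed 28S rRNA duplexes or inverted Alu repeats, leaving little protein for viral RNA. Pure dsRNA offers no such competition. That fits your eluate containing more total RNA but less viral RNA, though this explanation is less certain for MDA5 than for RIG-I.

First check your normalization. Putting equal RNA masses into the RT would exaggerate the deficit, so use equal eluate fractions and calculate percent input. A remaining gap means less viral RNA was captured.

Then test your existing eluates for a raised 28S:18S ratio relative to wild type and inputs, and for inverted Alu regions, such as the NICN1 or BPNT1 3′ UTRs if the cells are human. Next time, include uninfected cells and an untagged control. High host RNA recovery by the mutant even without infection would support this explanation. If qPCR is inconclusive, sequence the eluates without rRNA depletion.

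Less likely, wild type is picking up viral RNA after lysis. Mix uninfected, tagged cells with infected, untagged cells before lysing to check, and crosslink with about 0.1% formaldehyde for ten minutes if it is.

To improve mutant recovery, try inducing its expression once replication is underway, though host RNA will still compete. If you simply want the viral RNA, use crosslinked wild type or the J2 dsRNA antibody.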